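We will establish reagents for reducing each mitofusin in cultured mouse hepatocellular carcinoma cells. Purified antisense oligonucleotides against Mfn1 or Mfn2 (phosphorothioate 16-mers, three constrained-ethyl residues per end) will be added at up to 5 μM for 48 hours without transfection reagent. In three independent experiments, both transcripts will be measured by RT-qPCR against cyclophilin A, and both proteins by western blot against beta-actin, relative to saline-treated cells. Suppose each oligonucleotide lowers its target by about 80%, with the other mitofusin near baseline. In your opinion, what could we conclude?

These oligonucleotides are gapmers. The constrained-ethyl ends provide high affinity and nuclease resistance, while the ten central DNA residues pair with the target RNA and recruit RNase H1 to cut it. The phosphorothioate backbone binds cell-surface proteins and permits uptake without transfection reagent. Only a small fraction escapes the endosomes, so micromolar concentrations over two days are normal for this route.

Because saline contains no oligonucleotide, it is reasonable to ask whether exposure to this chemistry could itself lower mitofusin expression, perhaps through a stress response affecting mitochondrial fusion and fission genes. If so, two oligonucleotides of the same length and chemistry, at comparable doses, should produce a similar pattern. Here, Mfn1 falls by 80% with its own oligonucleotide but stays near baseline with the one against Mfn2, and the reverse also holds. Each reagent therefore serves as a chemistry-matched control for the other. General toxicity or a shift in cyclophilin A or beta-actin would likewise move both mitofusins together. A non-targeting oligonucleotide would be useful in later studies of phenotype, but this conclusion does not depend on one.

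The measurements also suit the aim. RT-qPCR shows loss of the transcript, the western blot shows that 48 hours is long enough for the protein to fall, and an 80% reduction across three independent experiments is well beyond the ordinary variation of either method.

You could conclude that each oligonucleotide produces a strong, sequence-dependent knockdown of its intended mitofusin in these cells by free uptake, while sparing the paralogue, which shows no appreciable compensatory rise at 48 hours. Both are suitable reagents for reducing Mfn1 and Mfn2 separately.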